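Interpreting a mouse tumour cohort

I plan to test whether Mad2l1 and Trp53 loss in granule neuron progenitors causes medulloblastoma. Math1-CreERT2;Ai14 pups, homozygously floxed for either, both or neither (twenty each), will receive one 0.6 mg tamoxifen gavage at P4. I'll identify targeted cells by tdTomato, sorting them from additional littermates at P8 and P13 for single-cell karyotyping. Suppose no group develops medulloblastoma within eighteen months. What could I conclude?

A single tamoxifen dose activates CreERT2 briefly, and each floxed allele must recombine separately during that window. Ai14 recombines very readily and needs only one event to turn a cell permanently red, whereas a double knockout needs four further events. A tdTomato-positive cell can therefore retain Mad2l1, Trp53 or both.

That gap would matter little if deletion were nearly complete and harmless to the cell. Here its efficiency is unmeasured, and losing Mad2 disables the spindle checkpoint in progenitors that are dividing rapidly. Severe missegregation can kill or slow them even without p53, allowing cells that kept a working allele to take over. The red population could thus be largely Mad2-proficient by P13.

You could conclude only that this induction regimen did not produce medulloblastoma in these mice. Zero of twenty gives a one-sided 95% upper limit of about 14% incidence per group, assuming all are followed to the end. You could not conclude that progenitors lacking both genes fail to form tumours, because three explanations remain: few double knockouts arose, they arose and were eliminated, or they persisted without transforming.

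Karyotyping helps only partly. Abundant aneuploidy at both ages would support functional Mad2 loss, and a decline by P13 would suggest selection. Normal karyotypes could mean either failed deletion or rapid removal, and none of these patterns establishes Trp53 status.

Measure floxed and deleted alleles of both genes in sorted red cells about two days after tamoxifen, at P8 and P13, and in adult cerebellum. Ideally, genotype single cells to confirm that both losses coincide. Early deletion followed by disappearance would indicate selection against the knockouts, while persistent double-null cells would support the conclusion that losing both genes at this stage is insufficient to cause medulloblastoma at high frequency.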